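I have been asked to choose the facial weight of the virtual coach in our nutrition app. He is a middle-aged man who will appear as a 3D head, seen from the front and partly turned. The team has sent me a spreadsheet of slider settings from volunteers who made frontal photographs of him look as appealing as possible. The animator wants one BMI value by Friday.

Sending the spreadsheet mean could make him too thin. Young men's faces are preferred about one and a half BMI units heavier in two-view 3D, so any slimming chosen in photographs might vanish. Recruiting another photograph panel would probably just repeat the number, since format matters much more than raters. I can't assume that thinly supported offset fits an older face, though. I'll have volunteers adjust both versions in randomized blocks, average their paired differences, and check each against his starting BMI. The animator gets the 3D mean.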